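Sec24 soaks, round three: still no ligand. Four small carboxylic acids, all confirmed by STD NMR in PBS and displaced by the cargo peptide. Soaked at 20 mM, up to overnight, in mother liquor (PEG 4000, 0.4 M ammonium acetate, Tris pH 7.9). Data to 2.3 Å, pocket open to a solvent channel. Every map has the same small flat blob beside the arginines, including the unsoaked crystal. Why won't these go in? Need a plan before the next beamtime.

That blob is probably acetate, occupying the carboxylate site your ligands need. At 0.4 M it outnumbers them twentyfold, and your NMR buffer had none. High ionic strength will weaken binding further.

1. Model acetate into the unsoaked map. Then repeat one STD experiment with and without 0.4 M ammonium acetate, using ammonium chloride as a comparison. Losing the signal only with acetate confirms competition, while losing it with both means you also need less salt.
2. Move crystals stepwise into acetate-free liquor, keeping the Tris and raising PEG by 2 to 5 percentage points. Try 0.1 and 0.4 M ammonium chloride, with three washes of about ten minutes. Avoid formate, citrate, malonate and sulfate, which could also compete.
3. Soak at 50 to 100 mM if solubility allows, for one hour and overnight. Neutralise the stocks first, since these acids can overwhelm the Tris.
4. Keep ligand at full concentration in an acetate-free cryoprotectant.

Collect two or three crystals per condition, plus washed, ligand-free crystals to see whether the blob disappears. A cargo peptide soak is a useful positive control if it fits the channels.

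In case the crystals won't tolerate the exchange, set up acetate-free co-crystallisation now, seeded from your current crystals.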